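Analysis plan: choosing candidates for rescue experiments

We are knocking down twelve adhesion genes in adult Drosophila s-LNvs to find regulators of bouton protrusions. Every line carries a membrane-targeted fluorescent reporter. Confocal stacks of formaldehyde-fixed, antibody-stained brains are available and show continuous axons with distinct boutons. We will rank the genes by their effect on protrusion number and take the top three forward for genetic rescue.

The natural first move would be to rank genes from the existing stacks. That could discard the best candidates, because fixation strips numerous filopodia from s-LNv boutons while sparing the arbor's outline. Losses may also vary by genotype, so no single correction factor can be assumed.

The ranking will therefore come from new, unfixed preparations. Brains will be dissected singly in saline, attached to poly-lysine glass with the posterior face towards a water-immersion objective, and scanned quickly for native fluorescence at low power. Our provisional deadline is 15 minutes after dissection. We will shorten it if repeated pilot scans show earlier swelling, beading or sustained count changes.

Knockdowns and controls will alternate within one circadian window over several days. Reporter, copy number and temperature will be identical, as membrane labels and temperature may alter remodelling.

A blinded scorer will record branches, boutons and filopodia separately. After checking that counts track neither delay nor brightness, we will rank genes by the absolute difference from control in mean filopodia per bouton, with each brain contributing one value.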